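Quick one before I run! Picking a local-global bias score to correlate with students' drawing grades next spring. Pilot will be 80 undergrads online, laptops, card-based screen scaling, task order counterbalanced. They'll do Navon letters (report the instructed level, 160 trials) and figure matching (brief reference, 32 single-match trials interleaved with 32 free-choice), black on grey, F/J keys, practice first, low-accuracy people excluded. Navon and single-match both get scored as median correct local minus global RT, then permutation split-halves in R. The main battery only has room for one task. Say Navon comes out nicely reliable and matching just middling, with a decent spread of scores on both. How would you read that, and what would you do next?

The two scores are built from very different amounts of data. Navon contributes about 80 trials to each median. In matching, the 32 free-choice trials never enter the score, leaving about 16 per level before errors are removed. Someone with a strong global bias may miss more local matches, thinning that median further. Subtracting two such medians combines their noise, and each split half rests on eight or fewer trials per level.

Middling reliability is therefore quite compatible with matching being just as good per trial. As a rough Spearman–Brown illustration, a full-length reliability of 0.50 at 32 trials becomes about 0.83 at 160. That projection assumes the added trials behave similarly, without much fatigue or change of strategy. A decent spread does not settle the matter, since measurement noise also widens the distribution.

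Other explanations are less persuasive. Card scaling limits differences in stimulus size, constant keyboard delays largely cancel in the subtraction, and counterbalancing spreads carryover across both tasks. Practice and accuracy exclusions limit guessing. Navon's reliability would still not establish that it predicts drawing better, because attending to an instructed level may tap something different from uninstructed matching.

One assumption remains untested: that a score consistent within a sitting still describes the student next spring. Temporary states feed both halves of a session, so a high split-half need not indicate a lasting trait.

Nothing in the pilot reveals which task suffers more from this, and the answer rests on limited experimental findings. Instructed-level RT bias retests poorly after just a week, even with many more trials. Undirected matching appears considerably more stable, although the evidence is thinner for its RT score than for free-choice preference.

Choosing Navon on this result therefore risks keeping the worse trait measure. Favour matching, and score its free-choice preference alongside RT. Add a second pilot session of both tasks a week later, and settle the slot on retest correlations.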